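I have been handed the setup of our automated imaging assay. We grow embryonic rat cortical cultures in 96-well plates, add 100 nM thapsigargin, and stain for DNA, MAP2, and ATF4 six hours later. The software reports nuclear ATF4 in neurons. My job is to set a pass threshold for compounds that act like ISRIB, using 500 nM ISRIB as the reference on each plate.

My first concern is whether the reference will move this signal. At these doses, ISRIB can leave neuronal ATF4 almost fully induced while recovering some protein synthesis. An ATF4 threshold could thus reject the compounds I want and favor those resembling PERK inhibitors.

I need a translation channel. Five hours into treatment, I will pulse with 50 µM homopropargylglycine in methionine-free medium for 30 minutes, then click on a fluorophore. Cycloheximide wells will define the floor. I will also score ATF4 in MAP2-negative nuclei and parallel HEK293 wells, where ISRIB should suppress it. Wells with 2 µM GSK2606414 will show whether neuronal ATF4 can fall at all.

For each background-corrected signal, I will divide stress minus stress with compound by stress minus vehicle. A compound resembling ISRIB should give partial reversal for neuronal translation and little for neuronal ATF4.

The evidence for that profile is slim and varies among labs, so I will run a control plate and confirm it before fixing any threshold.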